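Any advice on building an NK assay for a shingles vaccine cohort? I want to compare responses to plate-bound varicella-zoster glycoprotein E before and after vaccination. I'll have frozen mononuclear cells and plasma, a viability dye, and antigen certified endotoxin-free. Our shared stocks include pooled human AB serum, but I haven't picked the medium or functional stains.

Best answer: Endotoxin is what people usually ask about, and your certificate deals with it.

The less obvious issue is that a stock ingredient may recognise your stimulus. Anything that does can generate signal regardless of when the sample was taken, making before and after look misleadingly close.

Nearly all adults have varicella-zoster IgG, so AB serum could lead you to underestimate the vaccine. I'm extrapolating from influenza, where results are themselves mixed. There, fixed pooled serum can keep CD107a and CD25 almost level across vaccination, and CD25 tracks IgG and type I interferon, with no evident IL-2 requirement.

Pilot intact against protein G-depleted serum, using one lot at 10%. A fall in those markers would show that the concern applies to you. If IFN-γ is spared, use it to compare visits in both media, separating cytomegalovirus-positive and negative donors. To capture antibody effects, hold the baseline cells constant, swap in each donor's pre- and post-vaccination plasma, and read CD107a, without pooling vaccine types.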